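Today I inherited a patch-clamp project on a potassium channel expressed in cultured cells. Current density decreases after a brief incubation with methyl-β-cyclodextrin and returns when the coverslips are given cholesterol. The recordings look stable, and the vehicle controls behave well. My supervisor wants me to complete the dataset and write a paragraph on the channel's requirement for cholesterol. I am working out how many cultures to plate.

I need extra cultures for chemistry, because my electrode cannot tell which lipid left. Cyclodextrin also takes up phosphatidylcholine and sphingolipids, sometimes with no apparent change in bulk cholesterol. Loading cholesterol might restore the current simply by tightening the packing of that altered bilayer. Neither recovery nor a lone cholesterol value would expose this.

On at least three separate occasions, I'll plate sister dishes for vehicle, treatment, add-back and an equally long recovery period. I'll collect their membranes without detergent, assay cholesterol and protein, and send extracts for phosphatidylcholine and sphingolipid mass spectrometry. After normalizing to protein, I'll take 1 − treated/vehicle for every class.

The add-back sample deserves a close look. Cholesterol above control, or other lipids still low, would hint at compensation. A loss confined to cholesterol, with both cholesterol and current restored to baseline, would support my supervisor's explanation.

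Published experience is mixed, so I won't guess before measuring. My pellets also include internal membranes, which could mask a surface loss. Recording after inhibiting cholesterol synthesis will give me an independent test.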